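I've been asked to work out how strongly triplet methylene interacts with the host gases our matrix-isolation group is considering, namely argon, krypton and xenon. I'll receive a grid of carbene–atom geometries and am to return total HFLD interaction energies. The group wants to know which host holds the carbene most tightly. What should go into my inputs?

The carbene is open-shell, so dispersion needs restricted orbitals, but my reference energy needn't inherit them. I'll add quasi-restricted (QRO) dispersion to the counterpoise-corrected UHF interaction energy. That default wins for hydrated halobenzene cations, though for carbenes I expect a tie on average.

I'll compare ⟨S²⟩ with 2 for the carbene and complexes, because strong contamination can make UHF worst, on slim evidence. Even with clean values, I'll test UHF, ROHF and QRO totals against converged CCSD(T) on one complex. UHF stays if adequate, unless another is clearly closer. If all fail, I'll use full DLPNO-CCSD(T).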